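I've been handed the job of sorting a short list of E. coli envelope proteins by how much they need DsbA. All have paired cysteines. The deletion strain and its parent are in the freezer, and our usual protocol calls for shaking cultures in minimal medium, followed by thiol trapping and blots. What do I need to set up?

I should grow both strains in completely full 15 mL screw-cap tubes as well as in flasks. Some DsbA substrates, such as OmpA, stay substantially oxidized in a shaken mutant, yet are far less oxidized than in the parent once oxygen is scarce. With flasks alone I could put a real substrate at the bottom of my list, however carefully I matched the shaking. Other substrates show up well in air, so the order itself could be wrong.

The parent needs its own tubes, because I must compare strains at the same oxygen supply. I'll tip each culture straight into ice-cold trichloroacetic acid, to 10% (w/v) final. After that I can lyse and trap in air, using one procedure throughout.

I can't assume our background will show the effect, so the first round will be duplicates of all four cultures, read by alkylation gel shift. I'll look hardest at proteins that barely move in the shaken mutant. Wherever the tubes separate the strains further and leave the parent oxidized, I'll keep them and use that comparison in the sorting.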